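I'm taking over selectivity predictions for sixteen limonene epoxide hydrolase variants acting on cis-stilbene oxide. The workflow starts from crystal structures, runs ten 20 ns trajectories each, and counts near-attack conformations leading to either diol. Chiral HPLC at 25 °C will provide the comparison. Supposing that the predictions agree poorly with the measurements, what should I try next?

The workflow judges a demanding event by an easy preliminary. Whenever candidates can pass the preliminary and still fail, measuring it more precisely gains nothing. I think of lung slices kept cold for weeks with iron chelators: their membranes look as intact as those of slices stored without, but their metabolism recovers far less, possibly for lack of iron.

My intact membrane is a water molecule in position. It gets no nearer than about 2.8 Å in the simulation, while the transition state usually lies at about 2.4–2.7 Å. With a phenyl on each carbon, that last stretch is apparently where collisions and ring alignment choose the product. Errors can run either way and reverse a strong preference, so longer runs or retuned cutoffs would probably just consume my allocation.

For this substrate, counts can remain at chance, so the next attempt must compare transition states. I'll cut 300–350 atoms around the pocket, cap the cut bonds, fix selected boundary atoms, and optimize the reactant and both transition states with B3LYP-D3(BJ)/6-31G(d,p). I'll add zero-point and SMD corrections (dielectric constant 4) to 6-311+G(2d,2p) energies. The parent and variants of each measured preference go first, and I'll continue only if the reversals come out right.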